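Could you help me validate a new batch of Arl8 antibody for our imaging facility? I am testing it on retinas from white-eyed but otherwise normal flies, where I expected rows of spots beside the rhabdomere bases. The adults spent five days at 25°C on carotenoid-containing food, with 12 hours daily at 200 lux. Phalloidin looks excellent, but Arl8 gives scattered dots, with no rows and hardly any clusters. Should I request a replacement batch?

Try brighter days before rejecting it. Even normal retinas show those rows reliably only after bright daily light, so a good antibody could give your pattern.

Keep fresh adults for five days at 2,100–2,500 lux, measured at the vials, with 12-hour dark nights. Dissect six hours after lights-on and stain alongside a trusted batch. Large clusters suggest excess light or nighttime leaks. Suspect the new antibody if only the trusted batch reveals rows.

These settings come from one laboratory, so pilot your lamps. For any mutants you add later, recalibrate exposure and check their rhabdomeres.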